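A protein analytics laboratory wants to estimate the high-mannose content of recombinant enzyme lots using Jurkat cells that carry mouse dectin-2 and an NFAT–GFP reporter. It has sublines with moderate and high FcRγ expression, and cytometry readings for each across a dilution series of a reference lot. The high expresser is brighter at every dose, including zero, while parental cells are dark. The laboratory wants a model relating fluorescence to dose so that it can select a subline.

Write a cell's fluorescence as Y = b + f(g(x + s)), where x is added ligand, s is the culture's own glycan ligand, g is adaptor-dependent gain, b is ligand-independent output and f saturates.

At x = 0, Y = b + f(gs). Raising g therefore lifts the baseline without any spontaneous signaling, and equating the blank with b overestimates b.

To expose s, compete it away. Compare 25 mM mannose with 25 mM galactose and plain medium, allowing about 48 hours for GFP turnover and then a 16-hour mock stimulation. A mannose-specific decrease that spares an unrelated pathway supports s > 0, without locating the glycans. Run this check, because the explanation has support from only one engineered line.

Since g and s vary between cells, greater gain can also broaden Y and push blanks toward saturation. Brightness then rises and EC50 falls while doses overlap more. Their distinguishability is I = H(x) + H(Y) − H(x, Y), with Y binned and H = −Σp log₂p. Maximize I over dose probabilities, extrapolate subsamples of size N to 1/N = 0, and select the subline with the greater capacity.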